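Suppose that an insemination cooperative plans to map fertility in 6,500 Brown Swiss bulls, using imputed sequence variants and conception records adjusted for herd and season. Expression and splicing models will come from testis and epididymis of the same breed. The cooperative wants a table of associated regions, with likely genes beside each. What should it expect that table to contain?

The most important step is to scan with recessive as well as additive coding and carry both sets of statistics into the gene analysis. For this breed and trait, recessive coding strengthens peaks found additively and reveals others. It also yields candidate genes at the added loci, although the prediction models use allele dosage. An additive scan alone leaves gaps because, under Hardy-Weinberg proportions, it keeps only about 2q/(1+q) of the chi-square signal from a fully recessive allele of frequency q. At q = 0.25, that is 40%.

The following procedure is the one to try first.

1. Beside the additive scan, code reference homozygotes, heterozygotes and alternate homozygotes as 1/0/0 and as 0/0/1. Both the minor allele and the tested homozygote must exceed 0.5% in frequency.
2. For each variant, select the recessive coding with the lower P value. Change the sign of 1/0/0 effects so that all refer to the alternate allele.
3. Analyze both inputs in S-PrediXcan with the same expression and splicing models from each tissue, restricted to zscore_pval < 0.05 and rho_avg > 0.1. Retain Bonferroni-significant hits whose prediction-performance P value is under 0.05 divided by the number of hits.
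4. Apply coloc.abf to both inputs within ±5 Mb of any peak with P < 5×10⁻⁸ in either scan. Accept PP.H4 > 0.8 with PP.H3 < 0.5.
5. If genes pass only with recessive input, check calibration by repeating steps 1–3 on simulated null traits that preserve relatedness. Adopt empirical thresholds if the null is inflated.

The table may be uneven. One strong region may have no gene and another several, and a good candidate may colocalize in testis but fail in epididymis. Even with a clean null, a gene can appear merely because it shares a long haplotype with the true cause.

If the two inputs give the same genes, the cooperative can keep the additive results. Otherwise it should list the extra genes that colocalize and survive the null check as candidates, and follow them up.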